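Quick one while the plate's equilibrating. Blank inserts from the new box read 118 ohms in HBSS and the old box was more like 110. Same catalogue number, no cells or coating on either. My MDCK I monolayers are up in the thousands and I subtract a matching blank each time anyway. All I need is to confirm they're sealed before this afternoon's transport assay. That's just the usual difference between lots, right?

Yes, 8 ohms is ordinary variation between lots, and a small shift in probe position or buffer temperature can give you as much. Against MDCK I monolayers in the thousands it's under 1% of the reading, and your matching blank takes care of it anyway.

Once the plate has equilibrated, read it as usual and go ahead with the transport assay on every insert that meets your normal cutoff.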